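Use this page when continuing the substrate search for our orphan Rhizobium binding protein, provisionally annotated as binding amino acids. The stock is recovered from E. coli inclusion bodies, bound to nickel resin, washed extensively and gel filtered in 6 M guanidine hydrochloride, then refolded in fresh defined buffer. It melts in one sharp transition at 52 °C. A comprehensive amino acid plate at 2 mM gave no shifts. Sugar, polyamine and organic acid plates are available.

A flat screen can mislead when a binding protein stays folded during purification and brings a host metabolite with it. Such material needs exhaustive dialysis and the same panel again, since an absent shift can become one of about 10 °C. This stock, however, was separated from small molecules while unfolded, with no pocket to hold them. Further stripping is unnecessary, so widen the search as usual.

1. Filter the stock and measure its concentration. Aggregates disturb melting curves, and later stoichiometry estimates need an accurate value.
2. Set up the sugar, polyamine and organic acid plates with 20–40 µM protein and 1–2 mM compound. The predicted class has already had a fair test.
3. Match pH and solvent across wells, and include controls without compound and without protein. These supply the reference melt and reveal background fluorescence.
4. Heat all plates at the same rate and subtract the reference midpoint from each result. Apparent melting temperatures can depend on heating rate.
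5. Repeat wells that rise by about 2 °C or more. Keep modest hits, because the size of a shift says little about affinity.
6. Test confirmed hits and their chemical relatives by isothermal titration calorimetry. Stabilisation alone does not establish specific binding, and a relative may bind more tightly.
7. Compare the fitted stoichiometry with one ligand per protein. For this stock, a low value points first to misfolded material or a concentration error.
8. If every plate is negative, record that no ligand was found among the compounds tested. The substrate may be missing from the collection, or refolding may have left a faulty site despite the sharp transition.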